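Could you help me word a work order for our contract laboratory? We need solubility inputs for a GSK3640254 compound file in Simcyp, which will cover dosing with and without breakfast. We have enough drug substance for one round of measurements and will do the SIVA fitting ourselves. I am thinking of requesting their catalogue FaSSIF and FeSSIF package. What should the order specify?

The catalogue package is the usual choice, but its original recipes omit cholesterol and oleic acid, and the latter roughly halves this drug's fasted solubility. The resulting file would overpredict fasted exposure and understate breakfast's effect, even with convincing fed predictions.

Order these two media instead.

| Component | Fasted, pH 6.5 | Fed, about pH 5 |
|---|---|---|
| Total bile salt | 3 mM | 15 mM |
| Phosphatidylcholine | 0.75 mM | 3.75 mM |
| Oleic acid | 0.53 mg/mL | 6.5 mg/mL |
| Cholesterol | 0.027 mg/mL | 0.72 mg/mL |

Request solubility after 24 hours at 37 °C. Fit one set of neutral and ionized micelle:water partition coefficients to those two results only, then compare the fitted fasted solubility with the reported value.

Is this sure to work? You can rely on the drop in fasted solubility. The better fasted prediction is known retrospectively, for this drug in SIVA and Simcyp, which is your combination. It is a partial fix, because the file will still miss the pH dependence of fed solubility. Send the order with both recipes written out in full.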